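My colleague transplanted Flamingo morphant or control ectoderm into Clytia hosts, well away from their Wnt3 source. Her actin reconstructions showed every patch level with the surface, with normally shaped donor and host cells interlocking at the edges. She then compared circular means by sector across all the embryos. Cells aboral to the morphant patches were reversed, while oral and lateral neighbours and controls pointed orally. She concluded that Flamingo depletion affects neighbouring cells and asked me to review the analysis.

Her reading is sound. Transplantation can mislead when a graft integrates incompletely, forming a protruding rosette ringed by elongated cells that acts as an aboral pole regardless of knockdown. Her reconstructions already show flush patches with ordinary borders, so that cause is absent and she was right to include every embryo. The patches were also far enough from Wnt3 for reversal to show. Aboral reversal with unaffected oral and lateral neighbours fits the loss of a core polarity protein. She should go ahead and report the comparison as it stands.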